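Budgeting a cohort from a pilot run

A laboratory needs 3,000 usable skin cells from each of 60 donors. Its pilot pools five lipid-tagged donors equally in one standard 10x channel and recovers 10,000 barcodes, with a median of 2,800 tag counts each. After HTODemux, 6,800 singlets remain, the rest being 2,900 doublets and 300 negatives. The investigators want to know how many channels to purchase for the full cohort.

Dividing 180,000 cells by 6,800 gives 27 channels, but that budget may pay to replace cells discarded in error. Past an optimal tag depth, HTODemux and GMM-Demux can increasingly call singlets doublets. The yield must therefore be verified first.

Begin with an estimate that does not use tags. The total doublet rate D is about 0.8% per 1,000 recovered cells on standard chips, or 0.4% on high-throughput chips. The fraction visible to tags is D × (1 − Σp²), where p is each sample's share. Here that is 8% × 0.8 = 6.4%, far below the reported 29%.

Next, call the pilot again with deMULTIplex2 or CellBouncer's demux_tags, which tolerate depth better. Subsample the tag reads to several levels from 0.1% to 50%, three times each, and run the old and new callers on identical barcodes at every level and at full depth. A doublet fraction that rises past 6.4% with depth indicates overcalling. This local test matters because the evidence is narrow, comes from lipid tags, and establishes no universal optimum.

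Then score precision and recall against the consensus of several genotype demultiplexers. Disputed doublets containing one genotype are probably usable cells.

Check the replacement for opposite errors as well. Too few doublets would inflate the yield, a risk with hashSolo or with hashedDrops at a lowered threshold. Excess unassigned cells would depress it, a risk with default hashedDrops. If HTODemux must stay, thin the counts or tighten its threshold and validate again.

Finally, divide 180,000 by the validated yield. Should that prove near 9,000, about 20 channels would suffice before allowing for failures and uneven pooling. Budget tag sequencing from the subsampling curve too, since about 100 counts per cell is usually adequate unless the library is noisy.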